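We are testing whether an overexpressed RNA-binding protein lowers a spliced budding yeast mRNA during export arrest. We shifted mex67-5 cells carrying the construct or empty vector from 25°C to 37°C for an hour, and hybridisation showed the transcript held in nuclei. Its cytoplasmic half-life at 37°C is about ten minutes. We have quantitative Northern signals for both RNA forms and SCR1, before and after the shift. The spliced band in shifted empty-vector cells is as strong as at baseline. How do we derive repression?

Begin with where the signal comes from. Spliced RNA at harvest is leftover cytoplasmic RNA plus new, retained RNA. The leftover fraction is roughly 2^(−t/h), for time t and half-life h. Here that is 2^(−60/10), or under 2%, so the band is almost entirely new RNA.

Let N be the amount that accumulates with empty vector, and let the regulator remove a fraction r. After normalisation to SCR1, the spliced signals are S(empty vector) = N and S(construct) = N(1 − r). Dividing gives r = 1 − S(construct)/S(empty vector).

This calculation fails when the nuclear exosome degrades retained RNA until N approaches background. One would then delete RRP6 to restore a measurable control. Your control remains abundant after the old RNA has cleared, so nothing needs restoring.

Use the existing mex67-5 data and apply the formula. Calculate baseline repression too, since a constitutive regulator acts before the shift. Reports on the loss of retained RNA are mixed and may not apply everywhere, so check the control band in each replicate.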